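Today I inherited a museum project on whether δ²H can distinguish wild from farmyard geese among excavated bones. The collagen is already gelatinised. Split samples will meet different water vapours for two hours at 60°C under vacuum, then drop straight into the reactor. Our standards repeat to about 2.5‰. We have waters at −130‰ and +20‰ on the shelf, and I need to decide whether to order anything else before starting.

The decision turns on how much hydrogen will exchange. If I took the familiar 17–25%, our 150‰ gap would separate aliquots by around 30‰, which looks workable. But those percentages are mainly offline figures, perhaps swollen by moisture taken up during handling, and even half of that is optimistic.

For online equilibration like ours, I should budget for about 6%, within roughly 5–10%. That leaves a separation of just 9‰, against an uncertainty of about 3.5‰ on a difference between two readings. I will therefore order water near +920‰. A 1050‰ gap should produce about 60–65‰, which I can measure properly.

For each goose, I will divide the aliquot difference by α times the water difference to get f, noting which fractionation factor α I use. The value I want is then (δtotal − f × δexchangeable) / (1 − f), with δexchangeable = α(δwater + 1000) − 1000.

There is no agreed fraction for collagen, and experience elsewhere is mixed. I will try a few pairs with standards before committing the museum's material.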